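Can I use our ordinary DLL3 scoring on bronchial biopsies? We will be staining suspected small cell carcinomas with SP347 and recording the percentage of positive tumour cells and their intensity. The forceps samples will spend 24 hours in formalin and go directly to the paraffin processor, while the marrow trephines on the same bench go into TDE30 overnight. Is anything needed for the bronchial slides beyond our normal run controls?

No, your normal controls are enough. Extra checks matter when the scored specimen has been decalcified. A day or two in TDE30 weakens real DLL3 staining in formalin-fixed cell blocks, and unquantified evidence from a single cell line suggests that it can also produce false membranous staining. Your bronchial samples go from formalin straight to paraffin, so they never meet the acid, and the treatment of the trephines has no bearing on them. Score the biopsies as usual, including any weak, negative or membranous results.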